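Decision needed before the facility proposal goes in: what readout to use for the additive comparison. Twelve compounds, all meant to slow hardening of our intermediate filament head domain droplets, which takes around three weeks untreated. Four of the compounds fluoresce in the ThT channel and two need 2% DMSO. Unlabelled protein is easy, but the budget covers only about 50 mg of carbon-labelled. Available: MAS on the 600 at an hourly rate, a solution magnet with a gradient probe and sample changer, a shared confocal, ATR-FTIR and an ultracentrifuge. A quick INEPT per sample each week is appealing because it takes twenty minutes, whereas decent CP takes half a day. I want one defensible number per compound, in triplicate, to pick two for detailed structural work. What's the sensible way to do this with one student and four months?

Use a sedimentation assay on unlabelled protein, measuring the fraction that no longer redissolves. Your number is the half-time of hardening relative to the matched vehicle. Weekly INEPT would spread your label across about 42 rotors and take 14 hours a week before handling, and it reports mobility, which additives can change without slowing hardening. INEPT can even rise over weeks despite accumulated solid, probably because the remaining liquid protein tumbles faster, so an ineffective compound could look protective. Not all condensates do this, so check INEPT against CP in your labelled control.

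1. Spend the first month validating the assay. Find a challenge, such as tenfold dilution into non-condensing buffer or mild urea, that dissolves fresh droplets but leaves three-week material intact. Check that resistance tracks loss of fusion or FRAP recovery.

2. Use the next seven weeks to screen twelve compounds plus buffer and 2% DMSO controls, in three independent preparations. If DMSO proves harmless in the pilot, put it in everything. Prepare separate sealed aliquots for days 0, 3, 7, 14, 21, 28, 35 and 42. At 0.1 to 0.2 mg each, that needs roughly 35 to 70 mg.

3. Challenge each whole aliquot for a fixed time, spin at about 100,000 g for 30 minutes, and quantify supernatant and pellet by Coomassie gel, which avoids optical interference. Also spin unchallenged aliquots at day zero, since a compound that simply prevents condensation would otherwise look like a winner.

4. Fit each replicate and report the half-time ratio with a confidence interval. Where conversion never reaches half, give a lower bound and rank by the day 42 resistant fraction.

5. Use the remaining weeks to check the best three or four by confocal and ATR-FTIR on spare aged aliquots. Then start CP and INEPT on the two winners and a control, at about 15 mg labelled protein each, following the two signals as separate curves.

If no challenge separates fresh from aged material, use the FTIR beta-sheet band near 1620 cm⁻¹, subtracting compound blanks. Proton NMR with the sample changer is better if hands-on time becomes limiting, but its signal also reflects settling and changing mobility, so validate it first. In the proposal, request MAS time only for the final three samples.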